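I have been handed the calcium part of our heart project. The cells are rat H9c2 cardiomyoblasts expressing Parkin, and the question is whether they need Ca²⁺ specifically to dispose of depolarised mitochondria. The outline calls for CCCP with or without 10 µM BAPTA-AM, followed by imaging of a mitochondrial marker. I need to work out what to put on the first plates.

My first plates have to measure general autophagy. In Parkin-overexpressing RPE1 cells, 10 µM BAPTA-AM markedly cuts autophagic flux. Mitochondrial disposal needs autophagy, so if that also happens in H9c2 cells, I could mistake a general failure for a selective Ca²⁺ requirement. In RPE1 cells given CCCP, 5 µM inhibits clearance without a detectable flux change, making it my leading candidate.

I will do the following.

1. Set up replicate wells with vehicle, 5 µM and 10 µM BAPTA-AM, each with and without CCCP.
2. Run every condition with and without 200 nM bafilomycin A1, and blot for lipidated LC3.
3. Confirm that bafilomycin clearly raises the band in vehicle. Otherwise the test does not count.
4. Compare that rise with the rise at each dose. If they match, I keep the dose. If it shrinks, I go lower and retest.
5. Image clearance in matched wells that receive no bafilomycin.

Is lowering the dose sure to work? No. The useful window is known for RPE1 cells with CCCP, and my cells may have a different one or none. The blot will catch a large flux loss but could overlook a small one, and it cannot tell me the cause. Even in RPE1 cells, it is unresolved whether 5 µM acts through chelation or an off-target effect.

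I therefore need a test without BAPTA. Silencing the mitochondrial Ca²⁺ uniporter, or all three IP3 receptors together, reduces clearance in RPE1 cells and is worth trying here. I will score it by microscopy, as blots can miss the defect, and give the knockdowns their own flux controls.

If clearance drops only at doses that also lower flux, I will make no mitophagy-specific claim from the chelator. If it drops at a dose that spares flux, I will use that dose and move on to the knockdowns.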